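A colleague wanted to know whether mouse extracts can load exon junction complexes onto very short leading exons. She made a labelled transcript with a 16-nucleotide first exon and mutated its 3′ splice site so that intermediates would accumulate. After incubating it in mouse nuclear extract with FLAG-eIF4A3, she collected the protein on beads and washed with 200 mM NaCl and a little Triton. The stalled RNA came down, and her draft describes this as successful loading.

A 16-nucleotide exon has no room for the usual deposition site, which lies 20–24 nucleotides upstream of the junction. Her band probably reflects eIF4A3 held by spliceosomal proteins, an association that gentle washing preserves.

The deciding experiment is to split a fresh reaction and give one half 1% Empigen BB, both while it binds the beads and at each wash. Empigen strips away recruited eIF4A3, whereas eIF4A3 locked onto RNA by MAGOH–Y14 stays put without crosslinking. The locked assembly is sturdy enough that Y14 works as a bait too, although its hold on RNA is indirect.

She should therefore add FLAG-Y14 and tag-only reactions, supplying the baits before splicing begins, and include normal and stalled transcripts with a full first exon. Both baits should retrieve the full-exon spliced and stalled RNAs under either condition. If her short transcript appears only with eIF4A3 and only without Empigen, the draft should say recruitment.

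This behaviour is known qualitatively from human extracts, so the full-exon controls must work in mouse extract before a missing band means anything.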